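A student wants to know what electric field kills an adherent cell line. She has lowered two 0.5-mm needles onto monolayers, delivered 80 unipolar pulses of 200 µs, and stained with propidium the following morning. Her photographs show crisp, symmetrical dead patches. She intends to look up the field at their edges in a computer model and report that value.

She should repeat the experiment with a wider cathode, stain at 2–4 hours, and measure at the thin anode.

**Question 1. Why are her crisp borders insufficient?**

Lethal trains of pulses lasting about 100 µs or longer can cover a thin cathode with insulating bubbles. Current then redistributes, so a model of uniform medium may be wrong at both needles. Voltage lost across the gas tends to raise the apparent threshold, but local errors have unknown size and direction.

Overnight, dead cells can also detach while survivors fill the space, leaving a smaller but still symmetrical patch. Because the field falls roughly as 1/r, shrinkage from 0.5 to 0.4 mm would inflate her answer by about 25%.

**Question 2. How should she obtain the threshold?**

She should set a 1.2-mm cathode and a 0.5-mm anode 2.2 mm apart between centers. The wider cathode has a lower surface field. She then simulates the actual electrodes, well, and liquid depth at 1 V, reading about 5 µm above the bottom.

Using medium with 25 mM HEPES, she chooses a voltage V that places the border 0.3–1 mm from the electrode. She adds propidium 2–4 hours later, since staining within minutes counts cells that would reseal. She measures r from the anode center to the border, perpendicular to the electrode axis, avoiding the cathode, where cells may peel. The threshold is V × e(r), where e(r) is the simulated field per volt.

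**Question 3. What must she verify?**

Labs report mixed results, and the cutoff and dimensions rest on thin evidence. She should watch for gas during her strongest train, test heating with a thermochromic sheet under the tips, and confirm that a second voltage moves the border without changing the threshold. Staining separate wells at times up to 24 hours identifies the largest lesion after resealing, which may come later in slowly dying cells. Her value covers only this pulse duration, number, and rate, and tissue requires separate validation.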